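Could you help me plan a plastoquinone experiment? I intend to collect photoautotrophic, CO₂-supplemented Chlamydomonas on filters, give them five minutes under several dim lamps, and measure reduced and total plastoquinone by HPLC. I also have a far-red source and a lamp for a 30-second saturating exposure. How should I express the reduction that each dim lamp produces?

Most people would first call far-red 0% and saturation 100%. But in such cells on filters, that saturating exposure leaves about half of total plastoquinone reduced, even with DBMIB blocking reoxidation, while five minutes of weak white light favoring photosystem II leaves roughly two-thirds reduced.

Split each culture between saturation and your most reducing lamp, matching handling times. Consistently greater reduction under your lamp means the reference is no ceiling. First try leading with F = reduced/total plastoquinone. Then give 100 × (F − F_far-red)/(F_saturated − F_far-red), and leave it uncapped.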